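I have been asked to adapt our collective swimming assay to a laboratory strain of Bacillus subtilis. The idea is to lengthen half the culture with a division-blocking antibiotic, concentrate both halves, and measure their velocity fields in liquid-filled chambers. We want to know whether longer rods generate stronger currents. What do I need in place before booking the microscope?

A velocity field reflects whether cells are stuck together as well as how long they are, and a drug can change both. People working with wild-type E. coli W3110 find that cephalexin can greatly increase clumping. I can't assume that Bacillus does the same, or that it is exempt.

In W3110, I would use the Antigen 43 deletion, Δflu, at both lengths. That has served well, though without a paired test of clumping against the treated parent. It is an E. coli solution, so what I can carry over is the inspection.

I'll wash both halves the same way, match them at my top volume fraction, and watch for the whole assay duration. I need to count groups that stay attached after a swirl breaks up. Healthy swimming won't rule them out. If I find any, I'll try clearing debris or lengthening cells without the antibiotic, then look again.

Doubling W3110 Δflu length weakens collective motion in 30 to 50 µm channels but not in 8 µm ones. Bacillus needs its own answer, so I'll fix chamber height, match volume fractions, and measure once both halves stay dispersed.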